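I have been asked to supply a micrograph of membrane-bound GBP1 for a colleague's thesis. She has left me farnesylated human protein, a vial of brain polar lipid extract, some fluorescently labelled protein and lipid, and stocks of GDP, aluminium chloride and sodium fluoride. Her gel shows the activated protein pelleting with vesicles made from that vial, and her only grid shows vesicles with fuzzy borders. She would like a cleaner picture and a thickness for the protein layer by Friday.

A rushed measurement would get the thickness wrong if I included overlapping vesicles or treated a dried, stained layer as having its native size. Could it also get the identity of the layer wrong?

That worry belongs to Folch fraction I. Beside those liposomes, GBP1 activated with GDP and aluminium fluoride mostly buries its farnesyl groups in free discs and stacks, which pellet by themselves. Extra phosphatidylserine or PI(4,5)P2 does not fix this, although 25% cholesterol does. Her vial, however, is brain polar extract, which supports stable coats. The fuzzy borders are what I should expect, so I will keep her lipids and carry on.

1. I will extrude vesicles to 100 nm and mix them at 0.5 mg/ml with 10 µM protein in magnesium-containing buffer. That should roughly saturate this extract.

2. I will add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, then wait 10–15 minutes at room temperature. GTP would give me only transient assembly.

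3. Evidence on lipid preference is thin and labs disagree, so our batch gets the routine FRET check. With Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the vesicles, I will excite at 495 nm and subtract directly excited rhodamine emission. I590/(I590 + I520) should rise on activation and level off as I add more protein.

4. I will dilute tenfold, apply negative stain, and photograph whole fields, with a lipid-free reaction on a neighbouring grid.

5. I will measure outward from the membrane on well-separated vesicles. The fringe should follow each outline and be near the cryo-EM value of 28 nm, allowing for stain.

With the fluorescence and pictures in agreement, she can label the figure as a GBP1 coat, just as she intended.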